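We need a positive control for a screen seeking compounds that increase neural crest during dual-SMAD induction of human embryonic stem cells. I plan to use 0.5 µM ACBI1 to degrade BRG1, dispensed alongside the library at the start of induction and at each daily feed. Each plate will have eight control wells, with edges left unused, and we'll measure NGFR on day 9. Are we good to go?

Your control depends on a protein being absent, yet you only begin removing it as differentiation starts. An early commitment can slip through that gap, supported by whatever protein remains or by its aftereffects.

One of those probably accounts for ACBI1 leaving NGFR at vehicle levels on your schedule. Your positive and negative wells would overlap, and you might reject a working assay.

Give the control its own dispensing step, since fast degradation doesn't make pretreatment optional. Treat a separate batch of cells with 0.5 µM in pluripotency medium for 24 hours before induction, alongside matched DMSO. Confirm BRG1 loss with OCT4 and NANOG intact, then continue daily. Expect a modest signal of about a tenth of cells. On a pilot plate, shift the first dose and the washout independently to establish the window in your line before committing the library.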